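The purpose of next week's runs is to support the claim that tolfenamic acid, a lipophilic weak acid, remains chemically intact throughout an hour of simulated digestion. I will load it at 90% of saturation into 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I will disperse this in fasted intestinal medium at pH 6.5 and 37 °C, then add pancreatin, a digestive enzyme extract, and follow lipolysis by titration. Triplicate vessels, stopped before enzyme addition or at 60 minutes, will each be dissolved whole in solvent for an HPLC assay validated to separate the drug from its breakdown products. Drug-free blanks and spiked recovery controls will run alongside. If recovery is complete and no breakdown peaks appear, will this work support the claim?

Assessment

Complete recovery with no new peaks is what an intact drug would give, so could a degraded one give it too? A breakdown product hiding beneath the parent peak could, but the assay is validated to separate them. Material from pancreatin, bile salts or digested lipid might add to that peak and offset a loss, but the drug-free blanks would show it, and the spikes would reveal biased recovery. A product invisible to the detector would still leave a shortfall in the parent.

What about precipitation? At 90% of saturation, the drug may well come out of solution as ethanol disperses and the glycerides are digested. It could also move among oil, micelles and solid. That would matter greatly for a claim about solubilisation or absorption. Here, however, each vessel is dissolved whole, so drug in every phase is counted and no unrepresentative aliquot is taken. Precipitated tolfenamic acid is still chemically tolfenamic acid, and so is its ionised form at pH 6.5.

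Could the drug appear stable merely because digestion never happened? Inactive pancreatin would make the test too gentle, but titration follows fatty acid release, so that failure would be evident during the run.

Are two time points enough to say throughout the hour? Irreversible breakdown accumulates, so anything lost at twenty minutes would still be missing at sixty. To escape notice, the drug would have to change and then revert completely. It has no ester or amide for the enzymes to cleave, and although its acid group could in principle be esterified, substantial formation followed by complete reversal in this watery medium is implausible. The vessels stopped before enzyme addition supply the proper baseline.

Yes, I am confident that this outcome would support the claim that tolfenamic acid stays chemically intact over the hour of simulated digestion, within the precision of the assay. Go ahead with the runs as planned.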